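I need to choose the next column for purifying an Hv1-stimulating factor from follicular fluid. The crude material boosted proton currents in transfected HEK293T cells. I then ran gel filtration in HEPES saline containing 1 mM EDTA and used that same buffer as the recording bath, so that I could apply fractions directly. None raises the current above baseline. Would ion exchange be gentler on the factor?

Exchange your existing fractions into chelator-free saline and assay them again in that bath before choosing any column. EDTA outside these cells brings Hv1 activation down by some 40 mV, so an intact factor may have no room to act.

At identical pH, also test buffer, crude material, 1 mM EDTA and crude material with EDTA. If EDTA hides the crude activity, your column may be blameless. Purify whichever fractions now respond. Then use the H140A zinc-site mutant, S3–S4 loop swaps and a binding assay to judge whether the factor contacts Hv1 or scavenges metal.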